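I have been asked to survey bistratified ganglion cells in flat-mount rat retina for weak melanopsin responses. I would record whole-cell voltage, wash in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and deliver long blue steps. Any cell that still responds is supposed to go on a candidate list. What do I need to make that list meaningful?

I can't equate surviving those drugs with having melanopsin. In mouse R-type ganglion cells they spare some OFF input, most of which the GluK1 antagonist ACET removes. That isn't established in rat, and labs get differing results, so I'll test my preparation first.

I'll record in plain medium, in L-AP4 alone to uncover hidden OFF input, and then in all three drugs. Using 15-second steps from about 11 to 13.5 log photons/cm²/s, I'll compare the voltage floor between spikes in the last five seconds with baseline, and look for bursts after offset. A slow depolarization that grows with brightness would fit melanopsin. A hyperpolarization of nearly fixed size would suggest OFF input.

Ten minutes later I'll repeat the series. If healthy cells are flat, three drugs and that wait will do for their type. Otherwise I'll add 1 μM ACET, leaving other cells without it equally long to account for wash-in and rundown. If ACET specifically reduces the response, it stays in my survey bath. Cells that retain a slow, graded depolarization will go on the list.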